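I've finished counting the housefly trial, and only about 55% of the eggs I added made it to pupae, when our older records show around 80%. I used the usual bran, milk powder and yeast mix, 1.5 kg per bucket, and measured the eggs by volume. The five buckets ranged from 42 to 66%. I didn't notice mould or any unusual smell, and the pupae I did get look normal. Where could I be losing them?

My first suspect is the eggs, with either fewer going in than you think or fewer hatching. Volume counts shift with clumping, trapped water and settling time, and eggs are easily damaged by drying or long soaking. An ageing or poorly mated colony also lays more infertile eggs. Count the eggs in three of your usual measures from a photograph, and hold three lots of 100 on damp filter paper in closed dishes at 25 to 27 °C. Expect about 85 to 90% hatch within a day or so. If it's poor, use eggs under four hours old from flies one to two weeks old.

Next is early larval death, which leaves no visible trace. A dry surface kills hatchlings, so keep the medium at about 65 to 70% moisture and cover the eggs lightly. Probe the centre on days two to four, and use a shallower layer if it exceeds about 40 °C.

Finally, mature larvae may be escaping, or pupae being missed. Secure the cloth covers, add dry bran on top for pupation and search one bucket's residue thoroughly.

Next run, set up three buckets with counted eggs beside three measured by volume. If the counted ones reach 80%, your measure is off. If both stay low despite good hatch, try fresh ingredients, especially bran, which can carry insecticide residues.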